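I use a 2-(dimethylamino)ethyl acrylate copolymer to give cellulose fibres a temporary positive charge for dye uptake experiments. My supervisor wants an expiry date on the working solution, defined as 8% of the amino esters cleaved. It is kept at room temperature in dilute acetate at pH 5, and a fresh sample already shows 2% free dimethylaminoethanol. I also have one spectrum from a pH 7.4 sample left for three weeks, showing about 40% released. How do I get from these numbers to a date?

You need a time course in the storage solution. Converting your three-week result would introduce two errors, both optimistic.

The larger comes from correcting for pH. Simple base catalysis predicts a 250-fold slowdown at pH 5, but these polymers slow only around sixfold at first and twentyfold later. The neighbouring amino groups may be responsible, although nobody should treat that as established. The second error comes from averaging, since hydrolysis is fastest during roughly the first day.

Here is the procedure.

1. Work out your budget. The allowance is −ln(1 − 0.08) = 0.083, and existing hydrolysis takes −ln(1 − 0.02) = 0.020, leaving B = 0.063.
2. Assign a temporary expiry of B/k1. Using an initial rate of 0.016 per day, you get just under four days. This is a starting estimate for 5 mg/mL polymer in deuterated phosphate saline at pH 5 and 22 °C.
3. Make sure your buffer holds. The polymer can overpower dilute acetate, and phosphate or citrate–phosphate is reported to do better. Settle the recipe now and check pH at every sampling.
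4. Take proton NMR spectra of that formulation immediately, several times during the first day, and daily for at least a week. Calculate x as free aminoalcohol divided by free plus bound.
5. Plot −ln(1 − x) against time. Fit an initial slope k1 and a later slope k2, letting the data locate the breakpoint t1.
6. Take the upper confidence bound of each slope. If B ≤ k1·t1, your limit is B/k1. If B is larger, use t1 + (B − k1·t1)/k2.
7. Prepare a separate batch, keep it until that date, and confirm that it is still within 8%.

Repeat the measurement if you change temperature, add charged comonomers or store the polymer already bound to fibres. Don't borrow stability figures from the methacrylate analogue, which is much more stable.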